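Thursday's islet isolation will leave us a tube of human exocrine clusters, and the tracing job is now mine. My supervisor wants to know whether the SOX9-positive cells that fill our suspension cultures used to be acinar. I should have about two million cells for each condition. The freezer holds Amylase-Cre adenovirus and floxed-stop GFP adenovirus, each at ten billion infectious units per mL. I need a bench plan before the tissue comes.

A quick infection at 37°C would leave most SOX9-positive cells unlabelled, and I might wrongly decide that acinar cells contribute little. Warm acinar cells start shutting off the Amylase promoter while the vectors are being delivered, so many never make Cre. I need to hold them at 4°C overnight with the viruses. They stay acinar there, probably accumulating vector, and can make Cre when rewarmed.

1. On Thursday I will wash the intact clusters twice in PBS, allowing five minutes for settling each time.
2. I will resuspend them in cold, serum-free Advanced RPMI with antibiotics.
3. I will add each virus at a multiplicity of 100. The volume is 100 × cell number ÷ infectious titre, which comes to 20 µL of each stock for two million cells.
4. I will keep them at 4°C all night. This is the step that matters most, and cutting it to three hours could lose the whole benefit.
5. On Friday I will wash out unbound virus and add medium with 5% fetal bovine serum, about 10 mL per 100 µL of settled cells.
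6. I will grow them at 37°C in non-adherent dishes, feeding every other day.
7. Around Wednesday I will count GFP-positive cells per nucleus and stain for SOX9. Darkness on Friday morning means nothing, as almost no reporter is made in the cold.

Something approaching a third would be good labelling, so even then a dark cell could be of acinar origin. The evidence is slim and that expectation applies to directly plated cells, so I will test cold against warm overnight exposure in this donor's suspension cultures. A constitutive GFP adenovirus will separate poor delivery from promoter silencing, and reporter alone will show any leak. I must also check acinar specificity early, since rewarmed cells will still lose amylase and gain CK19 and SOX9.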